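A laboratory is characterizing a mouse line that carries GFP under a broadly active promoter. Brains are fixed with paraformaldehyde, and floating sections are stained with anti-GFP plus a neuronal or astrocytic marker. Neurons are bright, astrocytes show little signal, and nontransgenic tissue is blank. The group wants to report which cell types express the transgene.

**1. Do these images establish mainly neuronal expression?**

No. Astrocytes can express GFP yet stain weakly beside brilliant neurons. Fixation probably masks epitopes, dropping dim, thin cells below detection. A blank control cannot reveal missed cells.

**2. What should be done before calling astrocytes negative?**

Compare heated sections with unheated neighbors, including nontransgenic tissue in both sets. Before blocking, heat one set at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, with 50 mM glycine. Cool, rinse in phosphate buffer, then stain and image both sets identically. Use anti-GFP, since heat may weaken native fluorescence.

**3. How is the comparison interpreted?**

Set thresholds from the matching nontransgenic tissue. For each cell type and region, divide double-positive cells by all marker-positive cells. If heating raises this fraction while controls stay blank and morphology and markers survive, use it throughout. If there is no gain, omit it. Evidence for the effect is limited and qualitative, so let your own paired sections decide.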